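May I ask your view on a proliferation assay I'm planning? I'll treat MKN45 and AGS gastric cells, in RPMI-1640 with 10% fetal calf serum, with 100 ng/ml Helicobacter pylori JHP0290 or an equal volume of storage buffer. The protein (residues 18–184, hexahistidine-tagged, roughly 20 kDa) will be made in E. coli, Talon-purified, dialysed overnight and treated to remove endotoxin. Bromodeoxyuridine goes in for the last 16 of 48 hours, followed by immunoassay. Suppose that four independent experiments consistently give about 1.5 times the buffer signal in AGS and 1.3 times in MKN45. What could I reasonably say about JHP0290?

The comparison with storage buffer measures the effect of everything in the protein preparation, so the question is whether anything besides JHP0290 could plausibly raise bromodeoxyuridine incorporation by 30–50%.

One candidate is the hexahistidine tag. At 100 ng/ml, a 20 kDa protein is present at about 5 nM. The tag would have to be a potent mitogen at that concentration, yet it has no established activity of that kind. Its metal binding is also negligible in medium containing roughly 100 µM free histidine, along with serum proteins and micromolar trace metals. Any cobalt carried on the tag would be nanomolar, far below the concentrations used to provoke cellular responses. The tag is therefore an unconvincing explanation.

Another candidate is material carried over from E. coli, especially endotoxin. However, the preparation is affinity-purified, dialysed and endotoxin-depleted, then heavily diluted. A contaminant at 1% by mass would be present at only 1 ng/ml, and residual endotoxin should be well below that. It would need to stimulate two epithelial lines appreciably on top of 10% serum, which is unlikely at such levels. Reporting the measured residual endotoxin would document this, and a heat-treated preparation would add support.

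The readout itself reflects total DNA synthesis during the final 16 hours, which can rise through more cells being present or more cells entering S phase. Either fits a growth-promoting effect, although improved survival could contribute. Serum and crowding would tend to compress a difference rather than create one.

The reasonable statement is that recombinant JHP0290, residues 18–184, at 100 ng/ml reproducibly increases DNA synthesis in AGS and MKN45 cells, by about 50% and 30% respectively, consistent with a modest stimulation of proliferation. Cell counts would establish the corresponding gain in cell number. The mechanism, and any role during infection or in gastric cancer, would remain separate questions.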